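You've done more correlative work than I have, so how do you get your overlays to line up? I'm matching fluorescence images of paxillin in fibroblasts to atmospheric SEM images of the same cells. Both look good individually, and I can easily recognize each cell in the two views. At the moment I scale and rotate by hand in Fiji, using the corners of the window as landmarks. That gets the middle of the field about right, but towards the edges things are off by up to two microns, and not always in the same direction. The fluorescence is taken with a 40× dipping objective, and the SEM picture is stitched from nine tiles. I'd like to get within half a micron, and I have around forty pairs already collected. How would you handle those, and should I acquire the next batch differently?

I'd register each SEM tile to the fluorescence image using landmarks spread across the field. Errors that change direction suggest stitching errors or scan and lens distortion, which scaling and rotation can't remove. Window corners are also poor landmarks because they look different in the two views. Half a micron is realistic.

Start with one pair in Fiji's BigWarp. Mark 15 to 25 shared features, such as cell tips and sharp edge notches, right out to the margins, and fit an affine transform. Avoid using the adhesions themselves if their position is what you're testing. If that is accurate enough, stop there. Errors that jump at seams implicate stitching, so restitch with Grid/Collection stitching using computed overlaps, or fit raw tiles separately with six or more points each. Errors that vary smoothly indicate distortion, so use a thin-plate spline, trusting it only within the area your landmarks enclose. If the mismatch follows individual cell edges, suspect shrinkage or movement between images, and register cell by cell, excluding any that visibly changed.

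Apply the simplest method that works to all forty, saving the landmarks. Keep at least five points per pair out of the fit and report their error, because a spline passes through its own landmarks perfectly even when it's wrong elsewhere.

For the next batch, add fiducials visible in both modes. Fluorescent beads of about 200 nm, in a different channel from paxillin, can work, but check that they stay put and show up after your staining. Fluorescently labeled gold or silica gives better electron contrast than polystyrene. Attach them to the film before plating, aiming for about ten per tile, and correct the color offset with multicolor beads.

Fix before taking the fluorescence, center the cell in the objective's field, and focus at the film. Use 15 to 20% tile overlap, and take one lower-magnification SEM image of the whole area, which gives you a seam-free reference for placing the tiles.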